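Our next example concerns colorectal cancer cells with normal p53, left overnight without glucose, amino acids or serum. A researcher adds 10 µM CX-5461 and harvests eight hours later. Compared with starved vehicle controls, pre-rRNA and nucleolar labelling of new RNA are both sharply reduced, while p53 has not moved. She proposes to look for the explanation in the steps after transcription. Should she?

These readings come from opposite ends of a chain. Inhibiting polymerase I depletes pre-rRNA, leaving the ribosomal proteins uL5 and uL18 unassembled. They restrain MDM2, and p53 builds up.

Sometimes p53 stays flat because that chain was never set off. You meet this when someone carries a 1 µM dose into glutamine-free medium and pre-rRNA fails to fall. That person needs to find an effective dose, perhaps near 10 µM, before discussing later steps.

Now look at our researcher's RNA. It fell against the proper control, and the labelling confirms that synthesis slowed. Her drug is working in this medium, so the straightforward reading holds and she can move downstream without searching for another dose.

The likely explanation is suppressed translation, since these cells lack glucose, amino acids and serum together. She should keep her dose and measure new protein synthesis, including that of uL5 and uL18. She should also keep the cells starved until lysis, because returning glutamine can induce p53 and erase the state she wants to understand.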